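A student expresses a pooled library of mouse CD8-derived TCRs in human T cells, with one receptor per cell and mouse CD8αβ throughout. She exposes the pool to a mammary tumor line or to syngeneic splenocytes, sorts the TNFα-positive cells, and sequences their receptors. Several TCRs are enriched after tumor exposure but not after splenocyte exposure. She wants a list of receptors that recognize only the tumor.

**Question 1. How do these enrichment data arise?**

A receptor gains reads when its cells make enough TNFα to enter the sorting gate. Tumor cells can drive that response well. Splenocytes may elicit almost no TNFα through the same receptor despite clear degranulation, probably because they present less antigen. A self-reactive TCR can therefore produce exactly her pattern, and deeper sequencing cannot recover cells that were never collected.

**Question 2. What should she do?**

She should counterscreen on the degranulation marker CD107a, testing the shortlisted receptors individually.

1. She expresses each candidate and several irrelevant TCRs with both mouse CD8 chains, since human CD8 helps poorly with mouse MHC.
2. She prepares replicate wells with medium, tumor, and dye-labeled fresh and cultured splenocytes.
3. She titrates a known peptide onto splenocytes with its matching TCR, because a saturating dose cannot reveal detection limits.
4. She adds fluorescent anti-human CD107a immediately to catch transient exposure, then brefeldin A and monensin after one hour.
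5. At five hours, she stains for viability, human CD8, mouse CD8, mouse TCRβ and intracellular human TNFα. She selects live, dye-negative human cells with the introduced receptor and coreceptor.
6. For each marker, she subtracts the greater of the candidate's medium signal and the irrelevant-TCR signal on matched targets. A reproducible remainder above three negative-control standard deviations indicates self-reactivity, even in CD107a alone. TNFα fold-change cutoffs do not transfer, because the backgrounds differ.
7. She confirms weak positives by blocking or deleting MHC class I.

**Question 3. What may she conclude?**

Receptors negative for both markers, with successful controls, are provisionally tumor-specific. They might still recognize other tissues, and positives are not necessarily toxic in vivo. Unrelated syngeneic tumors can reveal shared antigens but cannot distinguish retroviral products from normal self-proteins. Evidence for the readout gap is narrow, so her titration is an important local check.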